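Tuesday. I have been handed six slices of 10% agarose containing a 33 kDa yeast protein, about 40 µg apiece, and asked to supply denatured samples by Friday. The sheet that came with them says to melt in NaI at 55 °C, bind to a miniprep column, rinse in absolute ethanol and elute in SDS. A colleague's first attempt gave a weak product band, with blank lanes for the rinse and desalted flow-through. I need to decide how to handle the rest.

My first impulse is to push binding harder, but poor binding would have put protein in the flow-through. With both waste fractions blank, I think it is still sitting on the membrane.

Could I just spike the eluent with DTT? That comes too late to restore the yield. If the protein oxidizes and crosslinks while hot, I need protection in place beforehand. That explanation is only an inference, but the practical choice is clear: I will put in fresh DTT at about 1% before any tube touches the heat block.

I will also use ten gel volumes of 7.5 M NaI plus four of 3.75 M NaCl, so binding happens at 5 M and 1 M. My agarose ends up near 0.67%, which is acceptable. I'll take the pH just below 5, though I expect little from that at 33 kDa. Then I'll melt briefly, load, keep the absolute ethanol rinse and elute with 0.1% SDS in 20 mM Tris, pH 8.

I don't know how much I'll gain, so I'll split one slice and compare halves with and without DTT first.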